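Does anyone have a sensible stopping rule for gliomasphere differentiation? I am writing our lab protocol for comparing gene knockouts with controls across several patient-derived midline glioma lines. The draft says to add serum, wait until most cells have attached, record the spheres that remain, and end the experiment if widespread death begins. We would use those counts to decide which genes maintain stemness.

Your rule could end the experiment just before it becomes informative. In DIPG-XIII, everything attaches, death rises for two to three weeks, and then controls grow fresh spheres while ASCL1 and K27M knockouts do not. Stopping at the first heavy losses makes that all-or-none result look like a minor difference.

Have the protocol say to continue serum through the die-off, retain floating cells, inspect weekly and count at four to five weeks. Include stem-medium cultures as a check on general growth. Require separate harvests of spheres and attached cells, as the attached controls can end up resembling knockouts in expression.

Then try a few control flasks from each line. Where spheres return by week five, adopt that schedule. Where they are still absent, keep feeding and set a later count if they appear. Where a line has produced none by about week ten, leave it out of this protocol and test its knockouts another way.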